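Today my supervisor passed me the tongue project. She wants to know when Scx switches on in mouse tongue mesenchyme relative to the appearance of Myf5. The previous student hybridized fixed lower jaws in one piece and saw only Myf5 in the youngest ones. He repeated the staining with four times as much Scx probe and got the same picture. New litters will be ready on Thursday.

Thursday's tissue goes into OCT unfixed and straight onto dry ice. Both onsets should come from HCR in situ hybridization on serial fresh-frozen sections, because faint transcripts can stay invisible in an intact fixed jaw and falsely appear second. Quadrupling the probe did not establish absence, nor would staining in another organ. I'll retest his youngest stages and step backward until the tongue sections are negative, scoring several embryos against neighboring no-probe sections. I don't know how much delay to expect in tongue, if any, so I'll compare with stage-matched whole mounts.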